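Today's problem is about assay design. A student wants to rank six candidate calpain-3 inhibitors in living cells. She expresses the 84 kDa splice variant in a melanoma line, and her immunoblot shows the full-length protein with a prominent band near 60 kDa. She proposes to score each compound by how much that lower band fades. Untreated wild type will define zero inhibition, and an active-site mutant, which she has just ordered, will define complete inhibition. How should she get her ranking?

First ask whether the two ends of her scale differ. She is picturing muscle calpain-3, which accumulates largely intact once inactivated. But a dead enzyme can still be another enzyme's substrate. With this variant in melanoma cells, expect the mutant to show about as much full-length protein as the wild type, with similar or somewhat lighter fragments. Even a perfect inhibitor could look useless.

So before adding compounds, she should blot vector, wild type and mutant at 24 hours, collecting attached and floating cells separately and lysing parallel samples directly in denaturing buffer. For each lane, she divides fragment signal by the sum of fragment and full-length signals. Only the difference between wild type and mutant can be credited to the construct's activity. She needs this check because the existing evidence is qualitative, and the other proteases are inferred and unidentified.

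If that difference is small, she should rank compounds by cleavage of a substrate that distinguishes wild type from mutant. Protection from detachment offers supporting evidence, since the mutant, however fragmented, does the cells little harm.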